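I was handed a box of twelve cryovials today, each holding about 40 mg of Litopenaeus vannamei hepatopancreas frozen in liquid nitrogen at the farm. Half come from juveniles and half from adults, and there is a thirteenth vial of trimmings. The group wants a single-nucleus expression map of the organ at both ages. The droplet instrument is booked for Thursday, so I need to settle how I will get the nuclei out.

I should leave detergent out and rely on thawing plus about two minutes of mechanical disruption. My habit would be to mince for five to ten minutes in salt-Tris with 0.03% Tween-20. But this tissue gives up its nuclei as it thaws in buffer, so the Tween would be working on bare nuclei and could ruin them. I can't count on RNase or protease inhibitors to stop that, since they do not shield membranes from detergent.

My stock will be 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, I'll mix 2 mL of it with 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, I'll use equal volumes of stock and water, with RNase inhibitor at 40 U/mL.

Each piece will go directly from dry ice into a well containing 1 mL of mincing buffer on ice. I'll cut it finely with spring scissors for one minute, then pipette for 30 seconds with a P1000 and 30 seconds with a P200. Without pausing for lysis, I'll pass it through a 40 µm strainer and then a 20 µm one to keep debris out of the microfluidics. I'll rinse the well and both strainers with 1 mL of mincing buffer, add 3 mL of wash and spin at 500 g for five minutes at 4°C. At 20 µL per milligram, each pellet gets 800 µL of wash.

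The case against Tween is only qualitative, and these times and salts are working values, so the trimmings go first. After staining, I want free, smooth nuclei with little debris. Blebbing means I must be gentler. If they swell, I'll compare half-strength and full-strength salts. A low count could mean I have destroyed them, so I'll only work the tissue harder if I see nuclei still trapped in it.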